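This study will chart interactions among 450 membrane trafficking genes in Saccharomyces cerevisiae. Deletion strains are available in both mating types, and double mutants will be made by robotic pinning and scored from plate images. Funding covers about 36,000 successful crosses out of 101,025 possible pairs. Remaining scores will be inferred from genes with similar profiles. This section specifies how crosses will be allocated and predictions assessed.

With nearly two thirds of pairs unmeasured, we will cross a random panel against all genes. Reserving 1,000 random pairs outside it, the largest panel satisfying m(450 − m) + m(m − 1)/2 ≤ 35,000 has 86 members.

Every gene can then be compared over 86 partners. Scattered crosses would provide only about 450 × 0.356², or 57, probably making the choice of similar genes noisier.

Because panels have not helped consistently elsewhere, the analyst must check how well predictions correlate with the reserved scores, which will enter no similarity calculation or model.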